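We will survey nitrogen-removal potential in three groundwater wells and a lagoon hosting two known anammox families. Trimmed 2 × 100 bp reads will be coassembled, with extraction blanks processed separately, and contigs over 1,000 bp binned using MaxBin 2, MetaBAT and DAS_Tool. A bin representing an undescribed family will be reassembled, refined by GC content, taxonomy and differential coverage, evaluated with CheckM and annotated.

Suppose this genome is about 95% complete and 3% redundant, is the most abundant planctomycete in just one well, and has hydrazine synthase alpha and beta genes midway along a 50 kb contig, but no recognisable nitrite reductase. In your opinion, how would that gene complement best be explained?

Let's start with what our tools assume. Binners were developed largely on communities whose members differ in composition and abundance, and they work best on long contigs. Could we have borrowed hydrazine synthase from one of the known anammox families? That would need either a chimeric contig or a whole misplaced one. Short-read chimeras generally require near-identical sequence, which separate families rarely share across these genes. Misbinning is mainly a problem for short fragments, whereas we have 50 kb of compositional signal and a distinctive abundance peak in one well. Low CheckM redundancy cannot certify this particular contig, but the material suits the method, and misassignment is unlikely. Even coverage and read pairs spanning both flanks would settle it.

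Could nitrite reductase simply be in the missing sequence? CheckM infers completeness from conserved markers, which fit a new family imperfectly. Still, the chance of missing a given gene is roughly one in twenty, somewhat more if it lies among repeats. We can search the unbinned contigs for a copy with matching coverage, but a gap is not our best explanation.

Annotation makes the weaker assumption. It recognises nitrite reductases by resemblance to NirS and NirK, characterised mostly in denitrifiers. Anammox bacteria do not consistently use either: Kuenenia has NirS, Jettenia has NirK, and several Brocadia have neither. They also carry many hydroxylamine oxidoreductase-like multihaem proteins, some of which can reduce nitrite to nitric oxide.

So we most likely have a genuine anammox bacterium from a new family that makes its nitric oxide with a noncanonical enzyme, probably one of those multihaem proteins. Using nitric oxide from neighbours is a less likely alternative. We should look for the hydrazine synthase gamma subunit, hydrazine dehydrogenase, nitrite transporters and octahaem paralogues lacking the tyrosine cross-link associated with oxidative activity, and report anammox potential with the nitrite-reducing enzyme unidentified.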